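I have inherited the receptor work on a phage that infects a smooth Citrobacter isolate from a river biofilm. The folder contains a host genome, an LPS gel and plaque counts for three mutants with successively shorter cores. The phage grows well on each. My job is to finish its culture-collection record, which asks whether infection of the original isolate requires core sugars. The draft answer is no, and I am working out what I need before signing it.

Counts like these arise either because the sugars are dispensable or because truncation also removes O-antigen, uncovering a protein route absent from normal infection. I need a branch-sugar deletion that leaves the ladder intact. Typhimurium offers waaB, but I must find a suitable gene for this core. I will measure plating and adsorption on every strain, including those that plaque. Resistance in the branch mutant, reversed by complementation, would establish a requirement, while sensitivity would clear only that sugar. I do not know whether this switch occurs in Citrobacter, so the record stays open.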